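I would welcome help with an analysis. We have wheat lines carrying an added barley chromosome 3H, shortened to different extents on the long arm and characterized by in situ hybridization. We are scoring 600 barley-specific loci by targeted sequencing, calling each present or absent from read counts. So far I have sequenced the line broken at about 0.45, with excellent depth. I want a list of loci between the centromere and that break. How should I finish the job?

The usual shortcut is to list every locus with reads in that line, but this assumes that the remaining arm is one continuous piece. A broken chromosome can pick up a small distal fragment that cytology misses, as in wheat 4AL-13. Loci on it give real reads and look proximal. Deeper sequencing and replicate libraries repeat the error, while a single distal control will usually fall outside the fragment.

I cannot say how often this happens in your material, but the panel itself will let you check.

1. Confirm each locus's arm using the wheat parent, the whole 3H addition and the telosomic additions. Use these controls to set presence thresholds, leaving doubtful calls as missing.
2. Sequence at least two independently derived lines with more distal breaks, including the nearest beyond 0.45. Use the full series if important genes depend on the result. Shorter chromosomes alone will not help, because a fragment locus missing from them looks as though it lies between the two breaks.
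3. Build a table of loci against lines. **Call a locus proximal only when it is present in the 0.45 line and every less deleted line.** Call it distal when the 0.45 line lacks it and the others are consistent.
4. Flag loci present at 0.45 but missing from longer chromosomes. Retest isolated cases by PCR. Many loci sharing that pattern indicate a rearrangement, so give them their own bin and position them from the other lines.
5. Count the cases where a supposedly shorter chromosome holds a locus that a longer one lacks. Reorder the lines to minimize that count, then repeat steps 3 and 4. Lines with the same measured length may differ in content, and near neighbours may swap.
6. Plot the retained loci along the barley assembly. A simple deletion gives one block extending from the centromere, whereas a retained fragment adds a separate block farther out.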